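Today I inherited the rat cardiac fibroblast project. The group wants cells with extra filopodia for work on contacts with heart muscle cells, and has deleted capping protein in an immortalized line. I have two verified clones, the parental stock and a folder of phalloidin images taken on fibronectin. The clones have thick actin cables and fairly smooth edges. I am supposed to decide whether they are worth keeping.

I shouldn't discard anything yet. Those cables make me wonder how hard the cells are gripping. Mouse fibroblasts without capping protein can accumulate stress fibers and adhesions on fibronectin, yet sprout filopodia where they attach poorly. I don't know that rat heart cells do the same, and more fibronectin pictures won't tell me.

I need both clones and the parent on plain glass, on poly-L-lysine and on fibronectin, sparsely seeded in identical serum. The parent goes on everything because its shape will change too.

I'll try 3, 6 and 18 hours, then use the first time at which every line has attached and the parent has finished spreading. Fixation will be gentle, with warm 4% paraformaldehyde for 20 minutes, since the loosest cells may be the ones I want.

From phalloidin stacks I'll subtract parental filopodia counts from clone counts within each surface, then compare the gaps. Vinculin will show whether enlarged adhesions accompany the smooth edges, and movies will exclude retraction fibers. If filopodia emerge, I'll keep the clones and tell the group which surfaces they require.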